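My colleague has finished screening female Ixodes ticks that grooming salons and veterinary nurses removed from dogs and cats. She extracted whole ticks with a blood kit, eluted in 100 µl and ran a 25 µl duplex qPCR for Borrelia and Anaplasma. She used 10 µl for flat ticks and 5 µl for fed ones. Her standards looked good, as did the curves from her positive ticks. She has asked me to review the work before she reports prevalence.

Reported now, both prevalences could be too low, because some negative wells may have been unable to amplify. Her flat ticks are no exception. Extracts from ticks that have attached to an animal can be inhibitory without visible blood, even after a blood kit, and she gave those ticks the largest volume.

Her good curves do not answer this concern. The inhibition usually erases a signal in some extracts and leaves the others essentially normal, with no telltale Cq delay. It also depends on the target, so a tick positive for Anaplasma can still be falsely negative for Borrelia.

I recommend 2 µl of undiluted extract per 25 µl, in duplicate, for all her ticks. Experience elsewhere is mixed and the supporting evidence is limited, so she should first verify it with her own reagents.

She should pick 40–50 negative extracts from both dogs and cats, ranging from flat to engorged. Unfed laboratory ticks would not test the same thing. She should put both targets into the master mix at 10,000 copies each per reaction, then run each extract at 2, 5 and 10 µl alongside spike-only wells.

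The essential step is to count, for each target, how many extracts lose the spike altogether, in addition to comparing Cq values. A volume passes only if there are none. If 2 µl fails, she must go lower. A clean result in n extracts still allows a failure rate of up to about 3/n at 95% confidence.

She should then rerun every tick negative for either target at the validated volume and recalculate. Scaling her old figures by the spike failure rate would mislead, because negatives are enriched for inhibition.

The loss of sensitivity is manageable. Detection is at most 1 − exp(−Nv/V) for N copies, eluate volume V and total tested volume v. Duplicate 2 µl wells reach about 98% at 100 copies per 100 µl, and extra wells help with lighter loads.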